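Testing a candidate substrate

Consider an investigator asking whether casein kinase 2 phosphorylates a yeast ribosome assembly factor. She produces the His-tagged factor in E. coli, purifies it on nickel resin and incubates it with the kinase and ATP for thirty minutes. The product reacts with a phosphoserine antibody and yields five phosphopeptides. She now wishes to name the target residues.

These observations cannot date the phosphate. Eukaryotic proteins without kinase domains can acquire enough on serine, threonine and tyrosine inside E. coli to register in either assay, and phosphatases may leave some behind. Because the prevalence is unknown, the starting material must be measured.

One preparation is split, then blotted and mapped with and without kinase. Each unsaturated signal is divided by substrate amount, and the no-kinase value is subtracted. Only reproducible gains requiring ATP and active kinase count, and only sites that appear or intensify are assigned to the enzyme.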